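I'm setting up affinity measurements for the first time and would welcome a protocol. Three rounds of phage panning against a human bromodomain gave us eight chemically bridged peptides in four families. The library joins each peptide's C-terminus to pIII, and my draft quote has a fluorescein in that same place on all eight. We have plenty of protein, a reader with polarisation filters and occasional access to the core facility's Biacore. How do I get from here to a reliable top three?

The most valuable change is to your quote. Ask for each peptide with no dye, with an N-terminal dye and with a C-terminal dye, using short spacers and the same bridge. If that costs too much, keep your current order and add the eight dye-free peptides.

Carrying pIII does not prove that a terminus will accept fluorescein. The dye might obstruct binding or alter the ring's shape, and multiple copies on phage can conceal an attachment penalty. Your best hit could look a hundred times weaker than it is while giving perfect curves. Support for this is sparse, so nobody can promise that it will affect your set or that the N-terminus is safer.

When the peptides arrive, hold each fluorescent one near 1 nM and titrate the bromodomain. Fit anisotropy between its free and bound limits using the bound fraction f = [S − √(S² − 4RL)]/(2L), where S = R + L + Kd, and R and L are total protein and total fluorescent peptide. Suspect the dye wherever the two ends disagree far more than repeats do.

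Next, choose a protein concentration that binds 50–80% of a tracer and compete it off with dye-free peptide. An impaired tracer still works if you enter its own Kd. Fit the complete competition equilibrium, because Ki = IC50/(1 + L/Kd) leaves out depletion. No displacement across families may just mean separate sites.

Book the Biacore for those cases and for peptides whose competition values pile up around the protein concentration, where the assay cannot resolve them. If you can run all eight there without dye, you can rank them without comparing ends.

Pick your three by dye-free affinity, and reject nothing as weak until that measurement agrees, particularly a family's only representative. For later assays, choose a tracer within a few-fold of its parent's Kd, and measure again whenever you attach something new.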